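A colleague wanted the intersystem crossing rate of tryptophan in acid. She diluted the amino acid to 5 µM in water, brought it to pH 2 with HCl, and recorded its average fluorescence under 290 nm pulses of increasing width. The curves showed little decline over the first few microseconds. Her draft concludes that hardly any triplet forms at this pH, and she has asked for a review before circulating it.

Most people would first fit these curves with dark states and take the small triplet amplitude at face value. In unbuffered acid, however, tryptophan brightens over about 0.5–10 µs, which can cancel the triplet decay at 1–3 µs. The likely reason is that excitation lowers the carboxyl pKa, turning dim cations into brighter zwitterions that return to equilibrium about as slowly as the triplet decays. She should measure again with buffer, which evidently speeds proton exchange even far outside its usual buffering range.

1. Prepare 5 µM tryptophan in 40 mM HEPES (0.477 g per 50 mL), titrating to pH 2 with HCl before making up to volume. This is the change that matters most.
2. Compare 0–40 mM HEPES at the highest irradiance. The rise should vanish and the shape should stop changing, because a falling curve can still conceal some brightening.
3. Record at about 1% duty cycle and several irradiances across roughly 5–90 kW/cm². Include a deoxygenated sample for a larger triplet amplitude.
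4. Fit globally with a triplet, a radical relaxing in 60–100 µs and a slower dark state. Below saturation, the triplet builds up at b = σΦ·τ·kisc, the product of the excitation rate, fluorescence lifetime and intersystem crossing rate. With triplet decay rate kt, the relaxation rate is b + kt and the amplitude is b/(b + kt).
5. Use the lifetime at the sample's pH. It approaches 1 ns for the cation, so assuming 3 ns could make kisc up to threefold too small.

For comparison, neutral solutions have kisc near 28 µs⁻¹ and kt near 0.74 µs⁻¹ in air. These values are compatible with acidic curves but have not been independently established there. Her revision should also note that 100 ns pulses cannot resolve a protonated triplet lasting a few tens of nanoseconds.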